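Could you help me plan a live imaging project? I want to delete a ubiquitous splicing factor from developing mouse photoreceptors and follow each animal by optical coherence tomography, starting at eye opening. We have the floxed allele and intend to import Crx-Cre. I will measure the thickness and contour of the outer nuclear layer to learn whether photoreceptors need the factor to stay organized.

A scan reflects deletion wherever Cre acted, and two different lines are called Crx-Cre. The 12-kb line also recombines in pigment epithelium, while the 219-kb BAC line shows no detectable activity there. In mice lacking HSP90α, deleting HSP90β with the former causes retinal whorls and poor growth. The latter preserves growth and early layering, although most outer segments never form. That contrast isn't established for splicing factors, but other tissues need yours too. Import BAC-Crx-Cre, and pair your scans with stained retinal sections confirming that photoreceptors have lost the protein.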